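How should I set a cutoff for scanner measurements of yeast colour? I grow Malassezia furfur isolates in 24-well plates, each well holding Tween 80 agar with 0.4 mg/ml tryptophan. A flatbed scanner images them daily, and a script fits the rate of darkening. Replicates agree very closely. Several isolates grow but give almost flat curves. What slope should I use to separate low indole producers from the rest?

No cutoff will do that reliably until you change what is in the wells. At your tryptophan concentration, Tween 80 agar can leave a capable producer pale, and the scanner will record that paleness very reproducibly. Browning varies with strain, carbon supply and inorganic sulfur, so making tryptophan the nitrogen source is only part of the job.

Refill with peptone-free mDixon: per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Give each isolate wells at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, and scan for eight days at 30 °C. Correct for background with uninoculated wells, measure both colony and agar against the tryptophan-free well, and fit only unsaturated readings.

Then run the flat isolates for about ten days on glucose, salts and lipid agar containing sulfate. A rising curve there means the phenotype depends on the medium. Call an isolate low only after two pale results, comparable growth and LC-MS confirmation. The error rate on your present agar is unknown, but rescanning will show which of your calls change.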